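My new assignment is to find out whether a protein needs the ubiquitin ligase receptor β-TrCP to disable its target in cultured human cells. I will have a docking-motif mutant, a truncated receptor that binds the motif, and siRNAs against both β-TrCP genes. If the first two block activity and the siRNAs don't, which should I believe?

Mutant and fragment interfere with the same docking site, so together they tell me only that the site matters. Nor would surviving siRNA prove the ligase dispensable. HIV-1 Vpu keeps countering tetherin after β-TrCP siRNA in 293T cells, yet sinks to about mutant level in double-knockout 293FT cells.

Since the picture changes from lab to lab, I need my own check. I'll compare wild type with mutant in parental cells, double knockouts and knockouts given receptor back. I'll claim dependence only if knockout closes the gap and add-back reopens it.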